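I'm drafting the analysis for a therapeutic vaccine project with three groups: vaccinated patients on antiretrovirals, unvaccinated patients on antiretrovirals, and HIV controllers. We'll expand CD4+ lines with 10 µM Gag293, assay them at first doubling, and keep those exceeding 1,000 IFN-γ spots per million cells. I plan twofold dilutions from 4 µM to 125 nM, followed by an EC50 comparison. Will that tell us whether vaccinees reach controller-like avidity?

Your series stops at 125 nM, above the doses where your two reference groups part company. In lines prepared this way, controllers and treated patients have similar EC50s, yet most controller lines still respond at 50 nM or below and patient lines seldom do. A small high-avidity population is probably responsible. I can't predict where vaccinees will fall, but EC50 alone could make them look controller-like even if the vaccine did nothing.

Carry the dilutions on to about 10 pM, and beyond if a line hasn't gone negative before the final one. Add several peptide-free wells and verify that the three groups have similar backgrounds. Then compare the lowest concentration giving at least twofold background, as well as EC50.

Controllers also give bigger responses, which in itself pushes that concentration down. So normalize every line to its own peak after subtracting background, and compare all the curves by group. Report any low-dose separation that remains alongside EC50. Should none remain, judge avidity by EC50 and describe magnitude separately.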